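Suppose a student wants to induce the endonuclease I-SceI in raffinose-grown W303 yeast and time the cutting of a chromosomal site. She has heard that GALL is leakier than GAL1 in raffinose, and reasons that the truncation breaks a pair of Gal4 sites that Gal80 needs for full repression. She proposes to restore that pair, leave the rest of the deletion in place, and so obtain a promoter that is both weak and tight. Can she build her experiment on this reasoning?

The redesigned promoter would still lack the rest of the deleted sequence, so its tightness depends on an unproven explanation. The effect itself is established: with single-copy reporters at URA3 in W303, GALL leaks more than full-length GAL1 in raffinose, although it is about 50-fold weaker when induced. The broken pair of sites is one possible cause. Other missing sequence or altered chromatin could instead raise basal transcription, in which case restoring the pair might not help.

The choice of GAL1 holds whichever explanation is right. A redesigned promoter is a new candidate and must be measured as follows.

1. Integrate the candidate and full-length GAL1 at the same locus in separate strains, each driving the same fluorescent protein. Verify single copies. Use no degron, because rapid turnover hides the leak.
2. Grow both strains and a reporter-free control in the actual pre-induction medium, and measure steady-state fluorescence. Glucose is no substitute, since even GALL is tight there.
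3. Induce the GAL1 strain overnight, keeping it in log phase, and measure it at the same settings. Correct this reading for autofluorescence.
4. For each promoter, calculate leak = (uninduced fluorescence − reporter-free fluorescence in that medium) / corrected induced GAL1 fluorescence. The shared denominator puts all candidates on one scale.

A nuclease needs a further check, because a cut can leave a permanent change and a dim reporter cannot exclude rare events. Count cells whose target is already cut or altered after raffinose growth, and again in an uninduced control at the last time point. If there are too many, try shortening the raffinose growth, and then adding a second control over the protein. If strong induction proves harmful, a briefer pulse or a destabilized enzyme is the first thing to try.

The student should therefore treat the redesign as a side project. She should build the cutting experiment on one integrated copy of full-length GAL1, maintain the strain on glucose, and transfer it to raffinose only ahead of induction.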